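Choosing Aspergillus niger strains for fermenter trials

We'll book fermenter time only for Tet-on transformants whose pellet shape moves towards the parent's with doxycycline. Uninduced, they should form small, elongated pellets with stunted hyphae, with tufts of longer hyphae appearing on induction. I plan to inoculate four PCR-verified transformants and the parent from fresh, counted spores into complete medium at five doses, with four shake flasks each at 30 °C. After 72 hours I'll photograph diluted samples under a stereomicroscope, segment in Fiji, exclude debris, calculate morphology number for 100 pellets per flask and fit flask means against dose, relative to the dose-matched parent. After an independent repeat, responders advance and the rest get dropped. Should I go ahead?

Because apparent non-responders will be discarded, the score must reliably register the change that induction is expected to produce.

Several possible confounders are already covered. Counted fresh spores limit inoculum effects on aggregation, and the dose-matched parent accounts for direct effects of doxycycline. Five doses make it less likely that a narrow response is missed, while leaky expression should be apparent as parent-like growth without induction. Doxycycline may decay over 72 hours, but pellet architecture reflects accumulated growth, so this alone does not justify redosing.

Morphology number is more troublesome. In its usual form, it multiplies solidity by the ratio of area-equivalent diameter to maximum diameter, then divides by aspect ratio. A smooth circle scores one regardless of size, and both elongation and an irregular outline lower the value. Uninduced pellets should therefore score low because they are elongated. Induced pellets may become larger and rounder, but their tufts will reduce solidity and increase maximum diameter, pulling the score down again. Their greater size earns no credit.

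A strain that is recovering hyphal extension could consequently give a flat or even reversed dose response. Complete conversion to smooth, round pellets would be detected, but the expected tufted intermediate might not be. Normalising to the parent cannot separate these opposing contributions, and an independent repeat would probably reproduce the same cancellation.

The cultures and imaging should go ahead, with one change to the selection rule. Judge movement towards the parent using pellet area, aspect ratio and solidity separately, interpreted alongside visible tufting in the same photographs, instead of using morphology number alone. A fall in solidity that accompanies new tufts should not disqualify a strain whose size and elongation approach the parent's. The degree of cancellation is uncertain, but it follows directly enough from the formula to make dropping a true responder a substantial risk.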